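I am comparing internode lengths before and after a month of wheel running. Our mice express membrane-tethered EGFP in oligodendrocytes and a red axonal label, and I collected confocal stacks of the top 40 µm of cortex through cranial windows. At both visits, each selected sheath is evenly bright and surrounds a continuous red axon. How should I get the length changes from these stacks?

Confocal length measurements depend on a sheath being bright enough to detect along its whole course. That can fail after axon loss, when thin, dim membrane between bright pieces may look like gaps and two-photon imaging is the better choice. Your sheaths have intact axons, uniform fluorescence, and a superficial position, so go ahead with the stacks you have.

1. Match the two visits using nearby cell bodies and other stable landmarks, and confirm that each sheath lies on the same axon.
2. Favor internodes that run roughly parallel to the pia and have both ends inside the volume.
3. Hide the visit labels, then trace each internode from tip to tip on a thin projection. Confirm the endpoints in single slices, using the same criterion every time.
4. Calculate percent change as 100 × (final length − initial length) / initial length.
5. Retrace a subset to learn how small a change you can reliably measure.

Summarize the changes by mouse, or use a mixed model, because sheaths from one animal are not independent.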